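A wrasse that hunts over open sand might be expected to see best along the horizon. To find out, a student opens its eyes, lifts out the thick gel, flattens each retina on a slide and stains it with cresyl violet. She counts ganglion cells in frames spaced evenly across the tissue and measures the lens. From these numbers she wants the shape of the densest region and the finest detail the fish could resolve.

A cell is counted only if it is visibly stained. Observed density therefore equals pD, where D is true density and p is the fraction visible. Mapping raw counts assumes that p is 1 everywhere.

Leftover vitreous weakens staining, and it can cling hardest along the central horizontal meridian. Thus p can fall just where a streak makes D greatest. If p drops in places to a half or a third, the streak breaks into islands and its peak shrinks accordingly. Peripheral counts stay normal, and extra sampling merely measures pD more precisely.

Acuity is √D/(2a) cycles/degree, with D the peak in cells/mm², a = arctan(1/(2.55r)) in degrees, and r the lens radius in millimetres. Substituting pD multiplies acuity by √p, a loss of roughly 30 to 40 percent.

Counts cannot separate p from D, so compare central with peripheral staining first. If faint tissue overlaps the likely streak, prepare another retina, clearing the vitreous thoroughly. The size of this bias is inferred from little material, so accept islands that recur in clean, evenly stained mounts.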